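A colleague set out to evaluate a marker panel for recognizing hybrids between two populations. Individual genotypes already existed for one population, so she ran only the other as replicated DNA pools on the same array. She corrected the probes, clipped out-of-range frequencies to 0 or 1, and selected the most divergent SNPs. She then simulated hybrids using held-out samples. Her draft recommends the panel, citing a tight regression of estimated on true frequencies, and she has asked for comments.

The draft may overstate the panel's power, because pooling even one population can exaggerate divergence. Random error raises Fst by roughly its variance divided by between-population heterozygosity. Rare shared alleles may also be scored as absent, making markers look more diagnostic than they are.

Neither safeguard addresses this. Held-out pools have the same measurement problems, and a high r² can conceal errors of several percentage points, especially in a regression through the origin. Resampling in both directions would only add noise. I recommend five revisions, with the most effort going to measuring the bias and offsetting it.

1. Type a set of samples both individually and in pools, preferably avoiding the calibration samples. Compute Fst against the other population from each version, across the genome and across the panel. Existing evidence on the size of the gap is narrow, and degraded DNA may do worse, so your own measurement matters.

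2. Change pooled zeros to ε and pooled ones to 1 − ε. Use 0.025 provisionally, and refine it from the true frequencies of alleles that the pools failed to detect.

3. For each resulting frequency f, generate values from Beta(kf, k(1 − f)), initially with k = 200. Retain the first that is closer than f to the other population's frequency. Leave the individually genotyped population alone.

4. Recompute panel Fst between the simulated parents. Aim for a decline at least as large as the panel inflation from step 1, lowering k if necessary. Then rerun the hybrid classification.

5. Repeat the exercise with populations that contributed nothing to SNP choice, since selecting extreme markers creates its own optimism.

Describe the outcome as a conservative forecast from a heuristic tested only on simulated hybrids. The altered frequencies should not be presented as unbiased estimates.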